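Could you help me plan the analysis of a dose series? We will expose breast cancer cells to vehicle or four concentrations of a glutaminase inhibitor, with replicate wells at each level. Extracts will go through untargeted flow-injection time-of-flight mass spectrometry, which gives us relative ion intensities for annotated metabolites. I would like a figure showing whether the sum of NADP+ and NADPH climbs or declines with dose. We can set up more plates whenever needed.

The standard move is to fit intensity against dose and trust the slope, but a smooth trend cannot exclude a measurement bias that also varies with treatment. Untargeted profiling can give the wrong sign for an NADP pool change despite replication and controls. That comes from a lone case of gene knockdown in cancer cells, with no known cause, so test your drug and platform directly.

Set up new plates with the same doses and vehicle, because existing extracts preserve any preparation error. Wash twice in PBS, skip trypsin, and quench on dry ice using acidified 2:2:1 acetonitrile:methanol:water with 15N5-ADP. Protect NADPH by promptly adjusting to pH 8 with 2 M ammonium bicarbonate (3 volumes to 22 of extract). Freeze-thaw and sonicate three times, keep cold and centrifuge. Measure each form by calibrated, targeted LC-MS, and put both datasets on a per-cell basis.

If the trends match, use the figure. If not, spike vehicle and treated samples with each form at extraction. Plot the targeted trend and note the mismatch, unless uneven recovery could explain that trend, in which case state neither.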